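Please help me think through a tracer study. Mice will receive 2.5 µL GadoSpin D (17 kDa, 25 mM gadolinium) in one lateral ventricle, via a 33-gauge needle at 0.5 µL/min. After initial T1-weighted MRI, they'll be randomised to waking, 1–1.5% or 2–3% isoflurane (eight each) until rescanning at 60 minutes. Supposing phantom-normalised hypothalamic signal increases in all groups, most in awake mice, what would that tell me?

Your infusion slightly exceeds mouse CSF production, roughly 0.3–0.4 µL/min, so pressure could conceivably push tracer into tissue. However, it lasts only five minutes, adds under a tenth of total CSF volume, and precedes both the first scan and randomisation. The ependyma is also largely permeable to molecules of this size, so forced entry is unlikely to explain either the later rise or the group difference.

The phantom corrects scanner drift, but not the animal's physiology. An hour of isoflurane can cool mice and alter tissue T1. That would shift signal by roughly a few percent, which matters only if your difference is similarly small, so keep them warm and rescan all groups under the same brief anaesthesia. Bright third-ventricle CSF could also spill into hypothalamic voxels, but excluding the bordering voxels should deal with that.

I would read the result as showing that ventricular tracer reaches the hypothalamus in all three conditions, with greater net accumulation over that hour during waking than under isoflurane. Signal reflects delivery minus removal, so it would not by itself distinguish faster entry from slower clearance, or show that natural sleep behaves like anaesthesia.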